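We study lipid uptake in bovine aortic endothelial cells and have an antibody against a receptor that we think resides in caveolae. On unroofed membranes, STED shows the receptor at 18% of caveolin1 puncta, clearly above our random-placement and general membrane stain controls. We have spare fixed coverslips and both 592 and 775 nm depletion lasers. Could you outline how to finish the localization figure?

A figure made now could assign a clathrin-associated receptor to caveolae. The two structures are frequent neighbors, and STED can merge signal at a coat's edge with the adjacent caveola. That can yield overlap of about a fifth, as can real residence in a subset. Neither of your controls reproduces this pairing.

Stain the spare coverslips for receptor, caveolin1, and clathrin heavy chain together. For every caveola, record whether receptor signal exceeds background within about 75 nm of its center, and measure its distance to the nearest clathrin edge. Check the coats and their rims for receptor too.

Then plot the positive fraction separately for caveolae within and beyond 100–150 nm of clathrin. That distance rests on reasoning alone, so try several values. Run cavin1 and dynamin2 in parallel to see how caveolar and clathrin-associated proteins score on your instrument.

Claim residence if the receptor follows caveolae, persists in the distant group, and exceeds chance and dynamin2. If the pattern stays unclear, use correlative platinum replica electron microscopy.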